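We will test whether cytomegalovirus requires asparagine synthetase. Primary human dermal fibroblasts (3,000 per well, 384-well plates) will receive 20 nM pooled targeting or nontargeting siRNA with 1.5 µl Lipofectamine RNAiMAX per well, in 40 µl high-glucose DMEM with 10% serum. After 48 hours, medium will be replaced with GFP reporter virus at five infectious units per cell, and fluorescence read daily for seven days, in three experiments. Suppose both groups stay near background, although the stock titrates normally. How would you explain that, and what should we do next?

Your signal needs infectious virus, living cells to receive it, and time for those cells to make GFP. The stock titrates normally, so I would look at what happens to the cells beforehand. ASNS depletion could reduce survival over nine days, particularly as DMEM lacks asparagine, but that cannot explain losing the nontargeting signal too.

Both groups share the lipid. A 384-well transfection normally uses roughly 0.05 to 0.15 µl of RNAiMAX, so 1.5 µl is about ten to thirty times too much. Your 3,000 primary cells would spend 48 hours in nearly 4% reagent, which is likely to kill or severely damage most of them. The medium change then removes the detached cells, leaving little to infect.

The likeliest explanation is transfection reagent toxicity, and the result says nothing about ASNS dependence. Check whether 1.5 µl was meant to be a diluted mixture. Then titrate about 0.03 to 0.2 µl per well alongside untreated and lipid-only wells, counting live cells at 48 hours before infection. Untreated wells should fluoresce, while those given 1.5 µl of lipid alone should fail. Repeat at a dose that gives knockdown while preserving the monolayer and control infection.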